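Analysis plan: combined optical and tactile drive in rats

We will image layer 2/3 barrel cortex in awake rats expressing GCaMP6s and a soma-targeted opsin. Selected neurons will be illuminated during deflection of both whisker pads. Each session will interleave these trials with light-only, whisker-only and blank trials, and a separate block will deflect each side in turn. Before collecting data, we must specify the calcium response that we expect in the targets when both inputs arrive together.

In mouse barrel cortex, the net suppression that touch imposes on photostimulated neurons largely spares those that the touch drives well. Subtracting one allowance for inhibition from every target would underestimate these cells by that entire allowance, while simple addition would overestimate the rest.

We will therefore classify targets from the separate block, using the area under the ROC curve (AUC) between sides for preference and against blanks for responsiveness. For each class, P will denote the mean light-only response and S the mean whisker-only response.

For well-driven, contralateral-preferring neurons, our prediction is P + S, with no deduction. For untuned and ipsilateral-preferring neurons, it is P + S − D, with D provisionally 0.1 ΔF/F. Classes will be averaged separately, since the untuned majority would dominate a pooled mean.

These expectations rest on limited mouse evidence and need checking in rats. A pilot will estimate D = P + S − C by class and session, where C is the combined response. We will retain the predictions if D approaches zero as responsiveness rises, substituting our own value for the other classes.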